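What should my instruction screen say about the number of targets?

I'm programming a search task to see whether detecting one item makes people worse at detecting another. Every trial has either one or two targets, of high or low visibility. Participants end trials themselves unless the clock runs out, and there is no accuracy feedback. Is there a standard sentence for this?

Most people start with "There will always be one or two targets," because it is true. Unfortunately, it tells anyone who has found nothing that stopping would be a mistake. That pressure vanishes after one find, so it boosts single-target scores and does little for finding both.

Your subsequent search miss score for each participant is P(hit high visibility alone) × P(hit low visibility alone) − P(hit both on dual trials). Raise the first two terms and you get a bigger effect with no worse dual-target performance.

Use "Look for up to two targets; there may be none" instead. Accept trials with no clicks, and consider adding empty ones to keep the statement honest. Derive your single-target displays from the dual ones by substituting a distractor for each target in turn, spreading the versions over blocks.

The size of the distortion isn't well established, so check your pilot. If lone-target misses last far longer than hit trials and usually time out, look for anything still implying a guarantee. Publish your wording and the separate accuracies too.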